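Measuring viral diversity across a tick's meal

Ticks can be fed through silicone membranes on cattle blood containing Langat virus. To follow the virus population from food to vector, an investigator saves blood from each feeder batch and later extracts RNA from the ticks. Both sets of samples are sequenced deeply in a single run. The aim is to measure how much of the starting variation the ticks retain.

A common run does not guarantee a common error background. Some blood batches add rare G>U calls, probably through guanine oxidation, and can inflate starting diversity severalfold. The evidence is sparse and comes from mosquito feeding, so check before correcting. For all twelve substitutions X>Y, divide Y bases at consensus X sites by total depth there, then compare feeders with ticks. Scattered G>U enriched only in feeders suggests damage. In that case, use an unaffected meal from the same stock, or the stock itself, and recalculate every sample's diversity with and without G>U.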